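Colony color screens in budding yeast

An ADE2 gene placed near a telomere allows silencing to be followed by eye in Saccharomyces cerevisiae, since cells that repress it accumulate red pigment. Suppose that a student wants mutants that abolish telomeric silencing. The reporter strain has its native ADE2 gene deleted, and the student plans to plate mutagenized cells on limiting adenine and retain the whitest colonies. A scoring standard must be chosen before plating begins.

The standard should be a strain known to lack silencing, here sir2∆ with the same reporter and endogenous ade2 allele. Choosing the whitest colonies assumes an appearance for complete loss that the student has yet to see.

The reason for checking comes from fission yeast. With a pericentromeric ade6+ reporter, cells lacking the H3K9 methyltransferase are pink when endogenous ade6 carries a deletion and paler when it carries a missense mutation, although results differ among laboratories. Some whiter mutants still have subtelomeric heterochromatin. Selecting only whites can thus discard the mutants with the fullest loss. This does not establish that ADE2 behaves likewise in budding yeast, but it justifies a control plate.

Streak the parent, the sir2∆ derivative and a native ADE2 strain together, using the medium, temperature and incubation time intended for the screen. Where sir2∆ is as white as the ADE2 strain, all pale colonies are candidates. In either case, collect colonies resembling sir2∆, store any whiter ones apart, and accept a hit once RT-qPCR shows that the reporter is desilenced.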